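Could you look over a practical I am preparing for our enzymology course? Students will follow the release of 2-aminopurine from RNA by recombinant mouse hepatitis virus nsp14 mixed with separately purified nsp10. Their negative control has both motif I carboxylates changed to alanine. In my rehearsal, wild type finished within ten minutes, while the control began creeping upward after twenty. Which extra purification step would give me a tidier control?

Your control contains two protein preparations, and you have tested neither alone. It may also be active, since results for such coronavirus mutants conflict, although yours can read flat by FRET. Before repurifying, run nsp10 alone, each nsp14 alone and each mixture at matched concentrations, reading well beyond the wild-type plateau. Take enzyme-free RNA as zero. Comparable activity from one component suggests contaminating RNase. Activity requiring both supports residual catalysis, without excluding wild-type carryover. Check that batch on a gel, and tell the students only what you detected under those conditions.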